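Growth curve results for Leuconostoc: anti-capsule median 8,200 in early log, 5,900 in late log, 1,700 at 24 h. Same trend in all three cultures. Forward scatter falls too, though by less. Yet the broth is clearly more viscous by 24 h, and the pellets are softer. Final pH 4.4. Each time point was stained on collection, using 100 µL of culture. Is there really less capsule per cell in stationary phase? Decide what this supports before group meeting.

I can't yet claim less capsule per cell. The data support a reproducible, roughly fivefold fall in antibody signal per event, while the viscosity and soft pellets suggest more polysaccharide in the culture overall.

My leading explanation is that antibody became limiting. A fixed 100 µL contains far more cells at 24 h, and released polysaccharide, which carries over in soft pellets, may soak up antibody too. Smaller cells or shorter chains probably contribute, although forward scatter is too rough a size measure to correct with. If I stained directly in broth, pH 4.4 could also have weakened binding. Real shedding remains possible, but the viscosity could be a separate polymer, especially dextran if the medium contains sucrose.

Next, I'll harvest early log and 24 h cultures together, wash twice in PBS, and stain equal numbers, about a million cells, with my usual antibody concentration and four times that. If the gap closes, it was the staining. I'll also stain log cells in neutralized, cell-free 24 h supernatant versus fresh medium, where a drop would point to competing free antigen. India ink mounts before and after washing will show capsule width, chain length and whether washing strips anything. A gap that persists at saturation, with thinner halos, would support real loss.

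For group meeting, I'll say: "Anti-capsule staining falls with culture age in all three cultures as viscosity rises. I'm testing whether that reflects capsule loss or antibody depletion."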